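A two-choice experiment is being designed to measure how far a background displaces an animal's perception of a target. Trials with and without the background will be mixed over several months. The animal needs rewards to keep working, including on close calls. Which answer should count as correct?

Choices switch at P + D, the background's perceptual bias plus a shared decision bias. Neutral trials give D, so joint fitting isolates P. Perception itself switches at P, so reward according to which side of P's continually updated estimate the target falls on.

In simulated learners with fixed perception, this preserves the illusion. Rewarding close calls randomly, always or never shifts their context-specific criteria and shrinks it, which is also the likeliest account of declines in monkeys.

Track the bias across sessions, and try this boundary first if it drops.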